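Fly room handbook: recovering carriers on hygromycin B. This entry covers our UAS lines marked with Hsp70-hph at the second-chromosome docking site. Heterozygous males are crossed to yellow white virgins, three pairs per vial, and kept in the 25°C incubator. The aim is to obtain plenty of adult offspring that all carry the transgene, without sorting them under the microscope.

Heat shock these crosses, because basal Hsp70 expression may not protect hph carriers.

1. Give 30 minutes at 37°C on days 1, 3, 5 and 7 after setup to induce resistance repeatedly. Submerge vials three-quarters to spare the parents.
2. Test each line and non-carriers across doses, heated and unheated, because insertion sites differ and the evidence covers only one.
3. Choose the lowest dose that kills all non-carriers while the cross yields about half its identically heated vehicle control, since half should be carriers. Confirm them by PCR.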